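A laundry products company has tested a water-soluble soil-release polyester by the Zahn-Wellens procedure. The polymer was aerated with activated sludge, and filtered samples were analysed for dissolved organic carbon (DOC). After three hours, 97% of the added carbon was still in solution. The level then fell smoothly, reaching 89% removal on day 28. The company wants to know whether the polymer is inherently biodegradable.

**1. Does the three-hour result show that the later loss was biological?**

No. It excludes only rapid sorption of the intact polyester. Fragments released over the following weeks may stick to sludge or glass, and DOC counts that as degradation. For now, report 89% removal, adding that biodegradation was not distinguished from sorption and may be substantially lower.

**2. Which experiment would answer the company's question?**

Measure oxygen uptake and DOC in the same sealed bottles, fitted with pressure sensors and CO₂ traps. Use 100–500 mg/L washed sludge solids, at 2.5–4 mg per mg test carbon, with enough headspace oxygen for polymer and sludge. Incubate replicates, blanks, reference controls and toxicity controls for 28 days in darkness at a constant 22–25 °C. Percentage biodegradation is 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose.

**3. What if the two readouts disagree?**

Base the conclusion on oxygen. A gap of roughly 10–20 points is normal because some carbon becomes biomass. A much larger gap, with oxygen below 60%, suggests removal without mineralization.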